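Small RNA sequencing is supposed to tell a field botanist which viruses are present. It relies on plants processing viral RNA into short pieces, and can miss a pool in which most plants are infected, possibly because that processing is feeble.

A biochemist may similarly check a biotin-attaching enzyme by looking for biotin on the enzyme itself. Working AirID, unfused, fails this test, perhaps for want of exposed lysines to label. In each case, detection has a prerequisite of its own.

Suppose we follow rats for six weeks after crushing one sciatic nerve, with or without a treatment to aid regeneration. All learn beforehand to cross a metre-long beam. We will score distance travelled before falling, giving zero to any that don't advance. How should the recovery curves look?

Distance has a prerequisite too, and unmet prerequisites make real function invisible. Where the virus needed processing and the enzyme needed lysines, a recovered leg needs a rat willing to set off. Trained rats with spinal injuries can refuse the Rotarod, so suspect refusal here, at an unknown rate. If it occurs regardless of ability, the curves will be too low, noisy and close together.

Film a pilot to find out, and record attempts separately from distance. Define an attempt beforehand, perhaps as reaching forward and trying to step within thirty seconds. Keep zeros from rats that try. After two rested retries, code non-attempts as missing. Plan to report refusals by group and to reanalyse them as zeros.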